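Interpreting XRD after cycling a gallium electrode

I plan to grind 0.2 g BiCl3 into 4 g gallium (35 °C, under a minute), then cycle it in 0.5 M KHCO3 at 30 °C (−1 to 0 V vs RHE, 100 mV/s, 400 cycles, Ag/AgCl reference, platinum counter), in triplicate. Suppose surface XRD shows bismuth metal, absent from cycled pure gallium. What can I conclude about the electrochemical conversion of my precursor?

If I imagine this conclusion turning out wrong despite three matching electrodes and a clean gallium blank, where did it fail? The blank contains no bismuth, so it only shows that the peaks come from the precursor. It cannot tell me when the metal formed. That takes me back to the grinding, before any potential is applied.

Could gallium do the reduction itself? The standard potentials are about −0.55 V for Ga(III)/Ga and +0.3 V for Bi(III)/Bi, and the dry reaction, Ga + BiCl3 → GaCl3 + Bi, is also strongly favourable. There are about 57 mmol of gallium for 0.63 mmol of salt, a ninetyfold excess. Complete reaction would give 0.13 g of bismuth, well beyond what this gallium dissolves near 30 °C, so crystals could appear without any current.

Might the short, mild grinding or gallium's oxide skin prevent this? They could limit it, but grinding continually exposes fresh liquid metal, and only partial reaction is needed to give peaks. Any surviving salt will hydrolyse in bicarbonate to oxychloride or subcarbonate, which gallium can also reduce on contact at open circuit. I therefore expect substantial chemical reduction, although I cannot put a percentage on it. Cycling could reduce what remains, but the final pattern would look much the same.

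I can conclude that some precursor became bismuth metal, but not that the applied potential converted it. Most likely, bismuth is already there before the first cycle. I would take XRD immediately after grinding, and after holding an identical mixture in electrolyte at open circuit for the same duration, about 2.2 hours. Only bismuth in excess of those controls could be credited to cycling, preferably measured across the whole sample, since XRD sees just the outer micrometres and cycling can move particles to the surface.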